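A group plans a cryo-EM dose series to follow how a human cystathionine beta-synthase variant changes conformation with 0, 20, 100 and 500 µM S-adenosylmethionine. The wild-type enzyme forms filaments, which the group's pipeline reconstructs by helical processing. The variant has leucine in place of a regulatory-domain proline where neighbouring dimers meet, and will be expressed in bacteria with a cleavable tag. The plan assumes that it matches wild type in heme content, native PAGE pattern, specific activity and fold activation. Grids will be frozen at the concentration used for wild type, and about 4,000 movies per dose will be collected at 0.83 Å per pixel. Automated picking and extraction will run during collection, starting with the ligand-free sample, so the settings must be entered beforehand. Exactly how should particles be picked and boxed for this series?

Reusing your wild-type helical settings is attractive, but it assumes that the variant forms filaments, and the substitution sits where dimers meet to build them.

Would the expected biochemical matches settle that? Normal heme content and specific activity argue against misfolding, and normal activation indicates a working regulatory domain. Cleaving the tag and matching the grid concentration remove two other reasons for altered assembly. However, activation by S-adenosylmethionine does not require filaments, since dimeric enzyme can also respond. Native PAGE comes closer, but it reports species that survive dilution and electrophoresis, so similar bands need not mean similar filaments in ice.

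Your variant could therefore pass every check and still appear as dimers or short chains, possibly changing with dose. A filament tracer would miss those or select a rare, unrepresentative minority. Single-particle picking captures short species and also places picks along any filaments, so it tolerates either outcome.

I would enter template-free blob picking with diameters of about 80 to 180 Å, a minimum separation near 60 Å and a permissive threshold, with filament tracing and helical priors off. Extract in 384-pixel boxes, giving 384 × 0.83 ≈ 319 Å, enough for a dimer and its immediate neighbours. Downsample to 128 pixels, or 319 ÷ 128 ≈ 2.5 Å per pixel, for live 2D classification, and build initial models without symmetry. Use these settings at all four doses, re-extracting good particles at full sampling afterwards.

I think loss or shortening of filaments is a substantial risk, though unproven, and I am confident this is the safer starting point. Inspect the first few hundred micrographs and their classes at each dose, and repick the saved data helically only where long filaments actually appear.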